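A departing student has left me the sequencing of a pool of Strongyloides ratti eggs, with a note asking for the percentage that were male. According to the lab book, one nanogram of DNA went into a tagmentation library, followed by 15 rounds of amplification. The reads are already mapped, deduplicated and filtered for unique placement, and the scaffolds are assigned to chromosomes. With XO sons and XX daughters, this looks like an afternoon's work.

The standard calculation is 2(1 − R), where R is the X:autosome depth ratio, and its flaw is that it blames every missing X read on males. In a genome this AT-rich, PCR may deplete the X just because its GC content is a couple of points lower. Daughters alone can read about 0.68, which would pass for nearly two-thirds sons. Unique-read filtering doesn't cure that, and neither would more sequencing.

What I really need, then, is the ratio in known females, b. I'll put several samples of infective larvae, all XX, through the student's exact protocol, including the one nanogram, the 15 cycles, the polymerase, the instrument and the filters. Reports from elsewhere are mixed, so this also tests whether we have the bias at all.

Then I'll use 2(1 − R/b). Should b prove to be 0.68, an even sex ratio would appear as R = 0.51. The scatter among controls will inform my error bars, and I'll note that older embryos contribute more DNA, whereas the formula weights every egg equally.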